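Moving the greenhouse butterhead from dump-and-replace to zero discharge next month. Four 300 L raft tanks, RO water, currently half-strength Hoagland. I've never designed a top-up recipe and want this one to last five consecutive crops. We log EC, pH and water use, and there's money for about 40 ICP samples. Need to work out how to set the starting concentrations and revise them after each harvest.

Start the tanks on your half-strength Hoagland, but design the top-up to replace what the plants remove. For each element, multiply tissue concentration by dry mass produced per litre of water used. At a typical 3 g/L, lettuce containing 45 mg N/g needs 135 mg N/L. Dry and weigh a few current plants, roots included, to get your own ratio from the water log.

A reasonable first top-up, in mg/L, is 135 N, 18 P, 150 K, 40 Ca, 10 Mg and 13 S, plus 1 Fe as DTPA, 0.2 Mn, 0.1 Zn, 0.1 B, 0.03 Cu and 0.01 Mo. Topping up with Hoagland would accumulate calcium, magnesium and sulfate. Keep calcium in a separate stock from phosphate and sulfate, supply 5 to 10% of the nitrogen as ammonium, and hold pH near 5.8 with nitric acid, counting its nitrogen too.

Spend 20 ICP samples on the four tanks at each harvest, ten on two pooled whole-plant samples per crop, and three on the RO water, starting solution and top-up, leaving seven for surprises. ICP won't give you nitrogen, so get a nitrate kit. Always refill to the same mark and mix before sampling.

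After each harvest, calculate removal as starting mass plus additions minus what remains. Divide by water used to get the next recipe, then correct for about half of any surplus or deficit. For example, if calcium rose by 20 mg/L, you have 6 g extra, so cut another 10 mg/L if you expect to add 300 L. Don't chase low phosphorus or potassium while tissue levels are adequate, because roots strip them quickly. Manganese can also leave solution without entering the plants, so its removal may overstate their need. Raise it only if tissue levels are low, even if it's undetectable in the tanks.

Between harvests, dilute the top-up if EC keeps climbing, as it may in hot weather. Watch sodium, zinc and copper, and remove brass or galvanized fittings. If you can, leave one tank on dump-and-replace to help distinguish a seasonal yield dip from a recipe problem.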